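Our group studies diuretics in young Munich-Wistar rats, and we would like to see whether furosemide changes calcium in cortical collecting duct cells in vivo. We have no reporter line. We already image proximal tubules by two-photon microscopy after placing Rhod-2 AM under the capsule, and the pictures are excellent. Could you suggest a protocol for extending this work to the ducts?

The natural choice is your usual subcapsular injection, but it leaves collecting ducts almost unstained, and unstained cells look unresponsive. Inhibiting dye export with sulfinpyrazone does not solve this. Use micropuncture instead. The evidence is qualitative and comes from mice, so pilot these settings in your rats.

1. Exteriorise and steady the kidney under anaesthesia, leaving room for a micromanipulator.
2. Dilute a DMSO stock of Rhod-2 AM to 100–200 µM in saline. Put it in a sharp glass pipette with a tip of a few micrometres.
3. Inject a filterable green tracer intravenously. Surface segments that fill late are distal.
4. Enter one of these, or the interstitium next to it, and infuse slowly. Neither site is known to be better. If the capsule blisters, go deeper. Repeat at several places, withdraw and wait about 30 minutes.
5. Find branching ducts with cobblestone epithelium. Require continuing flow and cytoplasm distinctly brighter than in uninjected cortex, however good the proximal tubules look. Otherwise adjust the dose or site. Reject injured cells and those with speckled mitochondrial staining.
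6. Confirm that the signal is stable for your intended duration, then image at about 1 Hz for as long before furosemide as after it. This matters because untreated cells can spike to around three times their resting fluorescence, mimicking a drug effect.
7. Compute (F − background)/(F₀ − background) for each cell, reading F₀ between spikes. Compare changes in its mean and in spike frequency against vehicle, counting each rat once.
8. Apply ATP locally at the end to check that silent cells can respond.

Measure lumen width throughout, because furosemide increases distal flow and could raise calcium by that route alone. Avoid relying on the percentage of responding cells, since loading is probably patchy.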